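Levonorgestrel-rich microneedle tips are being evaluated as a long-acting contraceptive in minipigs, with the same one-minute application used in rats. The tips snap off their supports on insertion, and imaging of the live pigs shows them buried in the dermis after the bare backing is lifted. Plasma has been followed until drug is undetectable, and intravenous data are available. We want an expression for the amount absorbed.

Begin with the path the drug takes. Of a loaded dose D, a fraction s stays in the skin when the backing is removed. A fraction a of that deposit eventually reaches the blood. The absorbed amount is therefore A = D × s × a.

When tips rich in poorly soluble drug must hydrate to come free, s depends on wear time. In living minipig skin it may remain near zero for a day or more, and a rat schedule cannot be trusted. These tips, however, break away mechanically and have been seen in place. Thus s is fixed at application, and leaving the backing on longer would not raise it. The one-minute application stands.

Now follow elimination. With linear kinetics, drug leaves at a rate equal to clearance, CL, times plasma concentration. Integrating over all time gives A = CL × patch AUC, where AUC is the area under the concentration curve.

The intravenous dose enters completely, so CL = intravenous dose / intravenous AUC. Substitution gives A = intravenous dose × patch AUC / intravenous AUC. Divide by D to obtain the absorbed fraction.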